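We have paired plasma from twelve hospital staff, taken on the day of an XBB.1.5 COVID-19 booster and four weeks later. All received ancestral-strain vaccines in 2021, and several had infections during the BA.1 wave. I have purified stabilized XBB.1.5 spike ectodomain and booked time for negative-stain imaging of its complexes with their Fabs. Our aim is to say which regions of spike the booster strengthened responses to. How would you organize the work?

Make two more spike proteins before you start. The booster can activate older memory B cells through avidity even when each receptor binds XBB.1.5 weakly. Their antibodies, once cut to Fabs, may let go of that spike during purification while staying on the version that primed them. Without rebinding, survival is exp(−k_off × t), so a dissociation rate of 0.001 per second leaves about 17% after half an hour. Extra Fab cannot prevent that loss.

1. Prepare ancestral and BA.1 ectodomain trimers with the same stabilizing design as your XBB.1.5 protein.

2. Pair both bleeds with each spike, giving six complexes per person. Never mix spikes, because you cannot tell them apart in stain. Keep every baseline, since these people will already have antibodies to ancestral spike.

3. Incubate about 500 µg of Fab/Fc digest with 10 µg of spike for 16–20 hours at room temperature. Run size exclusion and stain immediately at about 20 µg/mL, matching delays across samples.

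4. Acquire 100,000–400,000 particles per complex. Use side views for occupancy and three-dimensional classification to split neighboring epitopes.

5. Compare week four with baseline on each spike, then pool the sites that appeared or grew on any of them. These counts mix affinity with abundance and are not titers. If your booking is tight, try all three spikes on several people and keep the older ones that add sites.

6. Test sites seen only on an older spike by competition on the paired samples. If you can isolate a matching monoclonal, measure its Fab kinetics on that spike and XBB.1.5. Weaker but real binding to XBB.1.5 supports recall. To see that complex, incubate a threefold molar excess of Fab with spike for an hour and omit the column.

That last step matters because the direct evidence is slight and comes from influenza. Report sites you never see as undetected.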